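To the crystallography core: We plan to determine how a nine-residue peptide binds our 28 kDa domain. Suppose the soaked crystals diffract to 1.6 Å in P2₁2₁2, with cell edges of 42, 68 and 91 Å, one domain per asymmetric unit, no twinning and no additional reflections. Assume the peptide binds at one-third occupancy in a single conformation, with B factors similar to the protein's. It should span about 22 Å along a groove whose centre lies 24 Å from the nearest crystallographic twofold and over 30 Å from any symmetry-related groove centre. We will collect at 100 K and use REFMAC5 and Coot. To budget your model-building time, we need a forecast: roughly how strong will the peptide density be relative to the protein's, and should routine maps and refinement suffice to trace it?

With similar B factors and one conformation, I start from peptide density about a third as strong as the protein's. I need to see whether anything here makes that misleading.

Could symmetry superimpose copies? The peptide extends about 11 Å from its centre, so it stays roughly 13 Å or more from the twofold. Groove centres over 30 Å apart also keep two 22 Å peptides from overlapping. With no twinning or extra reflections, I have no reason to suspect a hidden larger cell. The cell volume of about 260,000 Å³ for four domains gives 2.3 Å³ per dalton, which is ordinary packing.

What occupies the groove in the other two thirds of the molecules? Water, and perhaps whatever cryoprotectant is used for 100 K. Ordered molecules could confuse individual peaks, but nothing stated suggests a competing ligand, and they are unlikely to mimic a continuous nine-residue chain. REFMAC5 will also fill the unmodelled groove with bulk solvent, which can weaken the difference density. However, much of that solvent really is there, and the correction mainly affects low-resolution terms. At 1.6 Å, the atomic peaks should still stand out.

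Phases from the well-refined domain should be good, although omitted atoms appear below their true height until modelled. If protein atoms peak at a typical 4 to 5 sigma, I expect roughly 1.5 sigma for the modelled peptide and less initially, so it may look broken at default contours.

I forecast density about one third of the protein's, and I am fairly confident that routine maps and refinement will suffice to trace it, with the terminal side chains least certain. I would budget an ordinary building session, keeping automatic waters out of the groove until the chain is placed at a lower contour, and refining it with a single group occupancy starting near 0.33.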